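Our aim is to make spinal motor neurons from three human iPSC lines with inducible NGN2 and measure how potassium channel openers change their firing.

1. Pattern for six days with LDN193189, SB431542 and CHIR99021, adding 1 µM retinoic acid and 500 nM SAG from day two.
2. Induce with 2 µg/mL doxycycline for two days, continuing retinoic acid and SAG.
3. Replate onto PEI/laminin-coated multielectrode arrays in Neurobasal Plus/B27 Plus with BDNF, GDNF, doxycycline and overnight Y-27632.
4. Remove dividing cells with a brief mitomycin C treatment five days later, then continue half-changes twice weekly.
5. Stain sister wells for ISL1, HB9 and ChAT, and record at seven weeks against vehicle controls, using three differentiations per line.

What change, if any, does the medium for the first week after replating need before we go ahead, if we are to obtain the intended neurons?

NGN2 drives cells to become neurons, but it does little to make them motor neurons. That identity has to come from retinoic acid and SAG, so I want to know whether it is settled when they are withdrawn. As written, both disappear at replating, after about six days of exposure and only two days of doxycycline. I would expect a mixture at that point, with some cells leaving the cycle and others still progenitors. The mitomycin step five days later anticipates that some will still be dividing.

Those progenitors concern me because they need sustained hedgehog signalling to maintain OLIG2, while retinoic acid helps NGN2 engage the motor neuron programme. If both signals fade while doxycycline keeps forcing differentiation, uncommitted cells risk becoming interneurons or neurons of mixed identity. The proportion could differ among the three lines. Such cells would still fire and could respond to potassium channel openers, so the recordings would give me little warning.

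I wonder whether anything else in the medium covers the gap, but BDNF and GDNF mainly support survival and maturation, and Y-27632 protects against dissociation. They make me less worried about losing cells without supplying positional information. A Notch inhibitor such as DAPT could hasten cell cycle exit, but continued NGN2 already pushes that way, and mitomycin deals with the remaining dividing cells. Nor do I see a reason to extend the SMAD inhibitors or CHIR99021, since neural induction and the initial posterior shift should be complete. The planned staining would reveal a poor yield, though too late to correct it.

I am fairly confident that withdrawal at replating is an avoidable risk, although I cannot say how much purity it would cost in these lines. I would keep 1 µM retinoic acid and 500 nM SAG in the medium for the first week after replating, replacing them at each feed and after the mitomycin washout, and otherwise go ahead as outlined.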